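When several sources feed one total, naming it after a single source makes that source look too large.

The enzyme Sirt4 releases nicotinamide as it strips chemical groups from peptides. With one kind of peptide, it also releases nicotinamide while leaving the group in place. Counting all the release as product exaggerates activity, even after subtracting a blank without peptide.

Cells hold some cysteine free and some reversibly bound to pyruvate. A reagent added to cap the free form makes the complex give up more. Both then appear as free cysteine, and a real decrease can be concealed.

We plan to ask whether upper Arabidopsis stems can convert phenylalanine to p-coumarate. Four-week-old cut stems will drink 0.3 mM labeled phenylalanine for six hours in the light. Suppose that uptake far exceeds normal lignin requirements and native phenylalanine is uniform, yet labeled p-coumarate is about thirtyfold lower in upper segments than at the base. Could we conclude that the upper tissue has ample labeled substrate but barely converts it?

"Ample" rests on assigning an unexplained surplus to one pool. The cases match in their bookkeeping:

| Total | Credited to | Also includes |
|---|---|---|
| Nicotinamide | Converted peptide | Unproductive release |
| Capped cysteine | Free cysteine | Bound cysteine |
| Surplus uptake | Upper free label | Label held or used elsewhere |

We could therefore mistake poor delivery for poor conversion.

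Free labeled phenylalanine itself declines nearly twentyfold past the basal 2 cm, which could explain most of such a result. Uniform native pools say nothing about this. The lignifying base probably intercepts the feed, and seems to consume more when offered more, so normal requirements understate its share.

Before concluding anything, rinse and section the stems at 2 cm intervals. Measure labeled and unlabeled forms of both compounds over time, with phenylalanine standards reaching down to about 0.2 nmol/g. Judge p-coumarate labeling against phenylalanine enrichment in the same segment.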